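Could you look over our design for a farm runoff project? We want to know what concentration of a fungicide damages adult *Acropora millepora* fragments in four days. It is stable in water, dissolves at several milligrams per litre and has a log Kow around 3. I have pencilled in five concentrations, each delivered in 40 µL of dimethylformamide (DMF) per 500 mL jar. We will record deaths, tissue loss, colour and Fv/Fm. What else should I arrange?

Most people would simply add a DMF control, since your 80 µL/L meets the usual 100 µL/L limit. However, your four endpoints can miss solvent stress. In *Montipora digitata*, they can stay unchanged for 96 h at fifteen times the limit, although doses like yours can make fragments expel their digestive threads (mesenterial filaments). The evidence is narrow, and your species may differ.

Your fungicide should need no carrier, so I suggest this plan.

1. Stir an excess in seawater in a glass bottle for at least 48 h at exposure temperature.
2. After an hour or more of settling, collect the middle 80% by glass pipette, avoiding solids.
3. Dilute this saturated stock with seawater, using a pilot to choose the range.
4. Replace solutions at 48 h, or sooner if analysis shows losses above 20%. Use mean measured concentrations when recovery is outside 80–120%.

Should DMF prove essential, aim for at most 3 µL per jar. Score expelled filaments and deeply retracted polyps microscopically. If solvent controls show more than seawater controls, reduce the DMF and flag possible confounding.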